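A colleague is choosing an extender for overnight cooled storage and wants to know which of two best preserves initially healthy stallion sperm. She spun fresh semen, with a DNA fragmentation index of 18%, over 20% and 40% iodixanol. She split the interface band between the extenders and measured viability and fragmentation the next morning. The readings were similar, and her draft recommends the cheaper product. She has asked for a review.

The recommendation assumes that the stored cells began healthy, and this preparation does not ensure that. Dead and DNA-fragmented sperm come to rest on 40% iodixanol along with intact ones. Both extenders therefore probably received many cells that were already damaged, which could blur a difference in protection.

Please repeat the selection with a cut at 30% iodixanol, about 1.163 g/ml. Extend gel-free semen 1:1 with warm extender, and combine the result 1:1 with 60% stock. Place 2 ml on a 2 ml cushion of 40%, and cover it with 2 ml of 20%. Centrifuge at 1,000 × g for 20 minutes at room temperature. Most good sperm will rise to the 20%/30% boundary, while damaged sperm settle on the cushion. Clear away the surface band and use that upper boundary's cells, starting with enough semen to lose half or more.

The separation has been checked in few stallions, so confirm it by assaying every band against the original sample. Then record viability and fragmentation before cooling, and judge the extenders by the overnight change from that baseline.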